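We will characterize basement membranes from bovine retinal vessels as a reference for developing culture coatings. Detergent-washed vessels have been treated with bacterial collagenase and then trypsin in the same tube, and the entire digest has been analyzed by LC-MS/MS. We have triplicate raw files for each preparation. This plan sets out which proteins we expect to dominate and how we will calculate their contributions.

Nothing was discarded after collagenase, so collagen IV's resistant NC1 domains remain available to trypsin. We therefore expect collagen IV among the leading components, although our ordinary tryptic search will miss many helical fragments. We will calculate 100 × summed collagen IV peak area / total matrix peak area, excluding cellular proteins, and check that α1:α2 is roughly 2:1. Our provisional guide is the human retinal share, about 13–21%, which rests on limited evidence and may differ in cattle. Weak signal will prompt inspection of solubilization and NC1 peptides.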